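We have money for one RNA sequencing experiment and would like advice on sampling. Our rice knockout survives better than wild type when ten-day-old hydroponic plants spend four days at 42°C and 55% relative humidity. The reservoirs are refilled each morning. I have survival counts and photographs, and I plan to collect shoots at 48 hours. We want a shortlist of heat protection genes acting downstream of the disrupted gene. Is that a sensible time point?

Find out what the survival difference means before you sequence. Shoots can dehydrate fatally above full reservoirs when transpiration exceeds uptake. If the knockout holds water better, your 48-hour samples will compare hydrated with drying tissue, and the shortlist may mostly reflect that damage.

1. Calculate the air's vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Yours is about 3.7 kPa, which is strongly drying.

2. Most importantly, heat both genotypes at 55% and at near-saturated humidity, still refilling daily. Expect more survivors in humid air despite the loss of cooling. Pilot three and four days so that groups do not all live or all die. Then run three independent experiments of about 50 seedlings per group, scoring after ten days of recovery.

3. Sample leaves for at least 36 hours, since water differences may need a day to emerge. Weigh them fresh, after overnight soaking for turgid weight, and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). Measure stomatal conductance and density as well.

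4. Compare the knockout's advantage between humidities. Narrowing in saturated air points to water retention, and whatever persists suggests additional protection. Both can operate together.

5. Log leaf and solution temperatures. If plants in drier air are no hotter, yet lose more water and die more often, dehydration probably outweighs cooling. This check matters because the evidence comes from one japonica background and lacks leaf temperatures.

Let the outcome decide the sequencing. If an advantage persists, sample both genotypes in humid air before heating and within the first half hour, when faster heat shock protein induction is best seen. If it disappears, direct the money toward stomata and water balance.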